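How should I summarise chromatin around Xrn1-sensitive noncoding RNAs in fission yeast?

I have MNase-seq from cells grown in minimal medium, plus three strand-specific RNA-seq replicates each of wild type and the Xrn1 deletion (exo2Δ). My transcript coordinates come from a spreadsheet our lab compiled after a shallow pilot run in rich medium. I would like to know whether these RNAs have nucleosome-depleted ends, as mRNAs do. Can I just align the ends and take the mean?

Best answer: First check which entries actually accumulate in your mutant, since that response defines the class. Ordinary transcripts listed by mistake bring their own chromatin patterns, and a minority with deep troughs can put a dip in an otherwise flat mean.

Scale each RNA library to ten million mapped reads, average the replicates, and calculate (mutant + 1)/(wild type + 1) at every base on the transcript's strand. Accept entries that stay about twofold up or higher. Among the rest, good coverage without a rise argues against membership, while sparse coverage settles nothing.

Now draw separate occupancy curves for the whole spreadsheet, the accepted entries and the rest, using unscaled 500 bp windows around each end. Add mRNAs and stable noncoding RNAs as references. Base your description on the accepted entries, and do not credit the class with a dip found mainly in the rest.

The evidence for this precaution is limited and comes from budding yeast, so see whether your own curves differ, and whether that holds at nearby cutoffs.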